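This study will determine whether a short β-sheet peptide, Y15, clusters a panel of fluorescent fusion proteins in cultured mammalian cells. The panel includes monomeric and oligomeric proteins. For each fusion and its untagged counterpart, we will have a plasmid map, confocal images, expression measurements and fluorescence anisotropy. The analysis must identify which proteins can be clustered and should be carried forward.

The usual first step would be to count puncta and reject diffuse fusions, but that could discard suitable proteins. Puncta appear to require cargo oligomerization, so we will score diffuse fusions with reduced anisotropy as probably clustered and verify them by pelleting. Where anisotropy is unchanged, we will check expression and tag position, because Y15 directly before the stop codon can assemble weakly. Such fusions will be remade with Y15 at the N-terminus and, separately, with HA following Y15. As the rule's generality is uncertain, we will compare all three at matched expression before rejecting any protein.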